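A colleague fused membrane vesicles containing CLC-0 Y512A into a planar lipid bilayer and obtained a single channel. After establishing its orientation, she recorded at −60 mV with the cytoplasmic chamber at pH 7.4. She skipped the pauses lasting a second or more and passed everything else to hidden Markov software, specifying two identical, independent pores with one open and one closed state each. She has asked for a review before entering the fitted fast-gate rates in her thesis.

The fit should be repeated, because the model has nowhere to put slow-gate closures. Y512A continues to inactivate often at this voltage and pH, and moving it into a bilayer gives no reason to assume otherwise. Skipping long pauses leaves the shorter episodes, including those under 200 ms that merge with the fast closed times. The software must explain them as two pores that are slow to reopen. At an open probability near 0.6, contamination of a tenth of the record lowers the opening rate by about a fifth while largely sparing the closing rate.

She should first display the trace filtered at about 5 Hz, where inactivation stands out, and make a three-level idealization from a separate 100 Hz version. Next she should plot the cumulative zero-current durations semilogarithmically and fit the straight beginning to find τ₀. Slow closures form the excess above that line.

The decisive correction is to strike out every zero-current event longer than 5τ₀, with all its time and both adjoining transitions. About 50 ms is typical, but she needs her own value, since chloride and temperature affect it.

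She can then refit the retained stretches as separate segments or calculate directly. With Tᵢ as time at level i and Nᵢⱼ as the number of moves from i to j, Po = (T₁/2 + T₂)/(T₀ + T₁ + T₂). Each pore opens at α = (N₀₁ + N₁₂)/(2T₀ + T₁) and closes at β = (N₂₁ + N₁₀)/(2T₂ + T₁). Dwells near the system's dead time call for a missed-event correction.

I would accept the rates once the levels are occupied in proportions (1−Po)², 2Po(1−Po) and Po², τ₀ is near 1/(2α), and N₁₂/T₁ agrees with α. The thesis should give the excluded fraction and the effect of cutoffs spanning 4τ₀ to 10τ₀. Should these tests fail, she must add inactivated states to her model.

C212S would be a cleaner starting point, although the evidence for that covers few conditions. She can verify it in her bilayers with the same 5 Hz display.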